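Seeing two T cell receptors give the same overnight activation signal, you might call them equally sensitive. Yet one may need far more stimulus. The marker, CD69, climbs towards a ceiling, and the weaker receptor has all night to get there. At four hours, the gap can still be seen.

Yeast geneticists meet something similar when they halt meiosis to collect cells with paired chromosomes. During a long halt, some mutants that make too few DNA breaks recover their pairing structure, probably because breaks keep forming. In both cases, waiting lets a poor performer draw level.

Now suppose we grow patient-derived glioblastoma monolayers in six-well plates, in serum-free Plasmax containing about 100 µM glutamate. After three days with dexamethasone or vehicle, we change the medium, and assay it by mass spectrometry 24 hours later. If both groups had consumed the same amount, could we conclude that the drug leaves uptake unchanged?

Again we have one late reading of a process with a limit, and anything that reaches the limit gets the same score. Here the ceiling is the glutamate we supplied, and the slower culture is our weaker receptor. We could dismiss a real drug effect.

Such monolayers can clear their glutamate within about three hours. Daily feeding then gives a short pulse and some 21 hours near zero, so the next day's sample reports supply, understating the rate eightfold or more.

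Not every laboratory finds this, so test your own cultures. Sample both groups and cell-free wells at 0, 0.5, 1, 2, 3, 6 and 24 hours. Correct for cell-free changes, and compare only the early, straight part of each decline, per milligram of protein.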